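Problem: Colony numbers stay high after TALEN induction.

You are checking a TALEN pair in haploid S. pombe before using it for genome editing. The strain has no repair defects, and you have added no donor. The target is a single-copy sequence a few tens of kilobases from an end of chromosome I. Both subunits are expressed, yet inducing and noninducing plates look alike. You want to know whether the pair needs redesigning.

Likely cause: The pair may cut well at a place where cutting is harmless. If the tip is dispensable, cells can lose it, degrade inward to a repeat, and copy a new end from another chromosome end. This can span roughly 20 kb and rescue nearly every cell. It is known from chromosome II and only plausible on chromosome I, so test it.

Checks:

1. Look for essential genes between the target and the telomere. If there are none, look for shared repeats all the way inward to the first essential gene.
2. Measure cutting within the first hours by Southern blot, alongside an inactive pair. Efficient cutting with normal plating rules out survival as your readout.
3. Map several survivors by PCR over tens of kilobases inward, and sequence the junctions.

Fix: Insert a marker distal to the target, induce without selecting for it, recover on noninducing medium, and replica-plate. Subtract uninduced loss, confirm by PCR, and validate against the blot. For a killing assay, move the target to an internal locus between essential genes, without nearby flanking direct repeats. Redesign only if cutting itself is poor.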